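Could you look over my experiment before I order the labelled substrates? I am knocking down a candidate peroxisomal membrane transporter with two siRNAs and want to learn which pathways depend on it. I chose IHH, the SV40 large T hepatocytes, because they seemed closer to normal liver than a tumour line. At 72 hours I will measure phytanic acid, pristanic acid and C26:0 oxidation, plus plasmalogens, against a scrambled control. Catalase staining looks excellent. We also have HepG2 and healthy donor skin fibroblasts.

Change the cells before you order anything. IHH has no detectable PEX7, the receptor that brings in proteins with a type 2 peroxisomal targeting signal (PTS2). Your scrambled control would already be badly short of α-oxidation and plasmalogens, which could hide a real knockdown effect. Catalase uses the type 1 signal and β-oxidation holds up, so neither would alert you.

Move the oxidation experiments to HepG2 and the plasmalogen experiment to your fibroblasts. HepG2 imports PTS2 proteins, yet its plasmalogens can be very low.

What we know about IHH comes from one stock. Treat yours as affected while you test it beside HepG2 and, if you can borrow some, PEX7-deficient cells.

1. Add a thiolase antibody to your catalase stain. I expect catalase spots against a haze of thiolase, indicating selective PTS2 failure. If both are hazy, suspect a broader import problem.
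2. Run lysates for thiolase and alkyl-DHAP synthase. Cleavage happens after entry, so failed import leaves only the heavier bands.
3. Assay your three substrates in untreated cells, expressing rates as pmol per hour per mg protein, and judge deficits against your controls. Poor phytanic acid oxidation alone could also mean a faulty hydroxylase, but thiolase import and plasmalogens would then be spared.
4. Determine the C16:0 dimethylacetal to C16:0 methyl ester ratio in IHH, HepG2 and fibroblasts together. The fibroblasts define normal and tell you whether your HepG2 is usable for plasmalogens.
5. Give cells PTS2-GFP plus either PEX7 or its co-receptor PEX5L, and image on day three. Only PEX7 should bring back puncta in IHH.
6. Finish with a PEX7 blot and PCR of every exon. Look for absent protein and failure of exon 1 alone, which suggests a deletion.

If you are tempted to continue in PEX7-corrected IHH, repeat steps 3 and 4 on them first. Only their import is known to recover.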